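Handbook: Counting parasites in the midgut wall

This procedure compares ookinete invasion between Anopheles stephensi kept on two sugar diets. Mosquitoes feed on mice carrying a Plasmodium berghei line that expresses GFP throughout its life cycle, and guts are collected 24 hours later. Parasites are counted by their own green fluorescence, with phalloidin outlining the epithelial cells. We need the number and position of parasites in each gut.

The usual preparation is a paraformaldehyde-fixed epithelial sheet, and its weakness is that fixation can stop an antibody from binding. The anti-Pfs25 clone 32F71 apparently misses fixed Plasmodium falciparum ookinetes, making infected guts look as blank as uninfected controls. Here the signal comes from GFP, which normally survives brief paraformaldehyde fixation. No antibody has to bind, so prepare sheets as usual.

1. Open each gut in cold PBS and remove the bloodmeal, so that parasites in the lumen do not inflate the count.

2. Fix in 4% paraformaldehyde for the standard time and wash. Treat both diet groups alike so that their fluorescence is comparable.

3. Permeabilise and add phalloidin carrying a red or far-red dye, which shows cell boundaries without overlapping GFP.

4. Mount flat in a known orientation and collect confocal stacks, because depth distinguishes parasites inside the epithelium from those beneath it.

5. Count coded slides to avoid bias, using uninfected guts to recognise autofluorescence. Report fluorescent parasites per gut, since dead parasites can lose their GFP signal.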